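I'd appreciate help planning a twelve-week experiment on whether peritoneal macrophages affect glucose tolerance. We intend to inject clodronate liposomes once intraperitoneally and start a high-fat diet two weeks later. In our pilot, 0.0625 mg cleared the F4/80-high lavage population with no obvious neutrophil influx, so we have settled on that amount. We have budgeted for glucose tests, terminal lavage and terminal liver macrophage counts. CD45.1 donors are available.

Keep that dose for its mild inflammation, but plan on losing most Kupffer cells within 24 hours as liposomes reach the bloodstream. Monocyte-derived successors could make your terminal counts look untouched. Whether they alter glucose handling is unsettled.

Your most valuable addition is an arm receiving 100,000–200,000 purified CD45.1 cavity macrophages on day eight. If this restores the control phenotype, it supports a role for those cells. Look for them in omentum as well as lavage.

Budget for treated and control harvests on day one, at the diet switch and at week twelve, taking cavity cells, liver and omentum. Enumerate all F4/80-high, CD11b-intermediate Kupffer cells, then ask what proportion carries TIM4, which fresh recruits lack. Divide omental macrophages by CD102 before assessing TIM4, since they may be partly depleted too.

Over twelve weeks, recruits can gain TIM4, so establish origin with fate mapping or shielded bone marrow chimeras. If you cannot include the transfer arm, describe any metabolic change as a consequence of depletion at multiple sites.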